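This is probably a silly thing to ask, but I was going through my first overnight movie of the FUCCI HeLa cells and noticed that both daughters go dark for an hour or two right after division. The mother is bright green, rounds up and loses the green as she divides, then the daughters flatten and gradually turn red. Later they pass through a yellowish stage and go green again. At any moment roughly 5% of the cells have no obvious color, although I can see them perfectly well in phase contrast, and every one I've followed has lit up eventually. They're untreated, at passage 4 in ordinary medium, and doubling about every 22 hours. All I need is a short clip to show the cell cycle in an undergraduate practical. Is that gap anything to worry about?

No, that gap is normal FUCCI behavior. The green geminin reporter is destroyed as the cell finishes mitosis, and the red Cdt1 reporter takes a while to build up, so newborn cells are briefly dark. An hour or so out of a 22-hour cycle fits well with your 5%.

For the clip, pick a cell that stays in view, start just before it rounds up, and overlay phase contrast so students can follow the daughters through the gap. Label red as G1, yellow as the G1/S transition and green as S, G2 and early mitosis. At around ten frames per second, a movie taken every ten minutes plays nicely, and asking why the cells go dark makes a good question for the class.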